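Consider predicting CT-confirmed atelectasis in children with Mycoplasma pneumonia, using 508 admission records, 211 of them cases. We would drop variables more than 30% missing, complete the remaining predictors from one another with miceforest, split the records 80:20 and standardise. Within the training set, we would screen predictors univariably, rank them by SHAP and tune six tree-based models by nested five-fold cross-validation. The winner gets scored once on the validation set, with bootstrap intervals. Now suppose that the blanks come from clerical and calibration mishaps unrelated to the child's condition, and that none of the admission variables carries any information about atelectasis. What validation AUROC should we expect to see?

The question is whether any step can carry information about the validation children's outcomes into their predicted scores. Dropping sparse variables uses only the pattern of blanks, which here is unrelated to the child's condition. Standardising shifts and rescales predictors without consulting the outcome, and trees are essentially indifferent to it.

Imputation deserves a closer look, because miceforest does more than fill gaps. It can reuse observed values, reinforce correlations among predictors and, when run before the split, let validation records influence training values. To raise the expected AUROC, however, those artificial patterns would have to track atelectasis. The predictors are completed only from one another, and neither their values nor their blanks carry outcome information, so the completed table remains independent of the labels. Including the outcome in the imputation would break that argument, but the plan does not do so. Fitting the imputer on training data alone would better mimic deployment without changing the expectation here.

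Screening, SHAP ranking and choosing among six models do consult the labels, and they will find chance associations. About one predictor in twenty would pass a 0.05 screen. If selection precedes the cross-validation folds, even the nested estimate may look encouraging. That optimism stays within the training set, because the validation labels play no part in choosing the winner.

The expected validation AUROC is therefore 0.50. With about 102 validation records, comprising roughly 42 cases and 60 non-cases, the standard error under chance is the square root of 103/(12 × 42 × 60), or about 0.06. A single run should fall between roughly 0.39 and 0.61 about 95% of the time, and its bootstrap interval should usually include 0.50.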